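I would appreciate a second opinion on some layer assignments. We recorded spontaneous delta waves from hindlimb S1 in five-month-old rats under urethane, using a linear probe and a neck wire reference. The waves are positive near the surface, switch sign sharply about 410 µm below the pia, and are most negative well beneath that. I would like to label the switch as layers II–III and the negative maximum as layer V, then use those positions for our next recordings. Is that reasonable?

Yes, those assignments are reasonable. The usual landmarks become misleading when they are carried over to young pups. At postnatal days 14–16, middle-layer synaptic currents are still immature even though layer thickness is close to adult. Delta then reverses gradually at about 750–900 µm, in layers IV–V, and is most negative in layer VI.

Your rats are five months old, so the middle-layer sinks are developed and that concern does not apply. An abrupt reversal near 400 µm is just what is expected in adult hindlimb cortex under urethane, and your distant reference is suitable for locating it.

Go ahead with layers II–III for the reversal and layer V for the largest negativity. As usual, measure depths from the pia, locate the trough in mean squared voltage at 0.5–3 Hz, and confirm opposite signs on its two sides. Use the median positions across your animals for the next recordings. If you need exact layer boundaries, take them from marked tracks with the routine correction for shrinkage. Your targets need no adjustment for age.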